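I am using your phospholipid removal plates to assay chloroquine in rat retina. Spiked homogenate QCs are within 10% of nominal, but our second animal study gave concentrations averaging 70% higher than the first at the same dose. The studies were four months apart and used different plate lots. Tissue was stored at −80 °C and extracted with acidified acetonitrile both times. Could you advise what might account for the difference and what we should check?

The likeliest cause is differing RPE-choroid carryover, if your rats are pigmented. Chloroquine binds melanin so strongly that traces inflate retinal results, and spiked QCs cannot reveal this. Check whether the strain, dissector or technique changed, and compare retained pellets for pigment.

The quickest test is to extract retained homogenates from both studies together on both plate lots, with fresh calibrators and deuterated internal standard added before extraction.

If the gap persists on both lots, standardize dissection and compare plasma levels and dosing records. Fixing whole eyes in 10% neutral buffered formalin for 90 minutes at room temperature helps the retina lift off cleanly. Drug can leach, so first check chloroquine recovery against fresh fellow eyes, using unseparated eyecups.

If the gap disappears, suspect the original stocks or extraction, particularly if QCs and calibrators shared a stock. A plate effect is less likely with passing QCs, but if the gap follows the lot, please send us both lot numbers and your recovery data.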